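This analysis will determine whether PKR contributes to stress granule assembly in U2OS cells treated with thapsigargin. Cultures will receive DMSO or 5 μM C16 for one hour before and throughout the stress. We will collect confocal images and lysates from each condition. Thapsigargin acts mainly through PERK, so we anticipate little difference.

PERK dependence cannot predict the outcome, because this pretreatment can largely abolish granules while sparing eIF2α phosphorylation. As with actinomycin D, suppression accompanies movement of HuR and TIA-1 into the cytoplasm. That association comes from one rat line and needs testing here.

Our first endpoint will be each cell's mean nuclear-to-cytoplasmic HuR intensity ratio, comparing C16 with DMSO both before and during stress. We will relate it to endogenous YB-1 granule signal and phospho-eIF2α. If the ratio and granules fall while phosphorylation persists, we will assign PKR no role without genetic confirmation.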